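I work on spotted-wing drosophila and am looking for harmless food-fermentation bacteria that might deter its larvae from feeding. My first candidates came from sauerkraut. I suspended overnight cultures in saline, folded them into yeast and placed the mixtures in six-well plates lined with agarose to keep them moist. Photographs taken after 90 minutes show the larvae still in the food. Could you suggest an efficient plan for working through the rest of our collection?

Begin by retesting those first candidates over a nutrient base. Agarose can hide a deterrent: overnight Erwinia carotovora Ecc15 drives Drosophila larvae out of yeast on LB agar, yet they stay on agarose. It apparently has to resume metabolism, and the yeast alone is not enough. Whether your bacteria and fly behave similarly needs checking.

Prepare paired dishes of agarose and LB or apple-juice agar, adding a medium that suits your isolates if necessary. Mix 100 µL of an OD600 200 suspension with 0.5 g of yeast, dispense 100 µL per dish and allow 30 minutes at room temperature. Add 40 or more rinsed second instars, keep them dark and count departures for at least 2.5 hours, with later counts for slow effects.

On the nutrient medium, include live Ecc15 as a positive control, plus clean yeast, heat-killed cells and harmless E. coli. Expand the screen once those controls behave. Some candidates will still fail, as Levilactobacillus brevis causes no rapid escape even on nutrient agar. Record each negative as applying only to the conditions used.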